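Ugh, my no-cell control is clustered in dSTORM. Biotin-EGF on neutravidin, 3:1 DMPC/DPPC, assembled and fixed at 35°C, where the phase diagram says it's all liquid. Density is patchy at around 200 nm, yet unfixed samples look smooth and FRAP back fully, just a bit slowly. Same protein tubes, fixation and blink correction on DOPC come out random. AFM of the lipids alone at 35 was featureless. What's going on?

My best bet is that the protein is reporting, and probably helping to create, small gel domains. Your mixture finishes melting at roughly 30°C in vesicles, and a support can broaden and raise that by several degrees, so 35°C leaves little margin. Neither the phase diagram nor your AFM included protein. Domains of 200 nm would blur out in ordinary images, and anchors diffusing around them would give full but slowish FRAP. Full recovery shows only that the fluid is connected. The random DOPC result argues against blinking or aggregated stocks.

1. Neutravidin may be nucleating domains at 35°C. Its binding appears able to raise the end of melting by several degrees, though the mechanism is unclear. Five- to tenfold less anchor may help, as may biotin-cap-DOPE in place of a saturated anchor such as biotin-DPPE.

2. The sample may have cooled. Aldehydes don't fix PC lipids, so anchored proteins can still be rearranged as gel forms afterwards. If your dSTORM runs at room temperature, this becomes the first suspect. Keep every wash, the imaging buffer and the objective warm.

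3. Fixative may be trapping and enlarging transient patches that DOPC never forms. Assembling and fixing at 42 to 45°C should reduce that, though only as a cell-free test.

To separate these, repeat the AFM at a measured 35°C, ideally on your imaging glass. Scan the bare bilayer, add neutravidin and EGF at your usual loading, and rescan unfixed after about an hour. Then fix it warm, and finally cool it, scanning at each stage. The step at which patches appear identifies the cause. Unfixed patches could just be protein clusters, but ones that vanish at 45°C, return on cooling and are absent from protein-coated DOPC are strong evidence for a lipid transition. Mobile protein images poorly, so look for islands that hold still. Also compare FRAP with pure DMPC at 35°C, matching anchor and protein loading. Reproducibly slower diffusion with full recovery suggests obstacles in connected fluid.

For the cell experiments, I'd move to DOPC, which you've already shown works, or DLPC if you need saturated chains. Both are far enough above melting that protein-induced gel is unlikely. Match the EGF density and run a no-cell control through the same temperature history. Don't subtract the present background from existing cell data, because preclustered EGF may itself change how the receptors respond.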